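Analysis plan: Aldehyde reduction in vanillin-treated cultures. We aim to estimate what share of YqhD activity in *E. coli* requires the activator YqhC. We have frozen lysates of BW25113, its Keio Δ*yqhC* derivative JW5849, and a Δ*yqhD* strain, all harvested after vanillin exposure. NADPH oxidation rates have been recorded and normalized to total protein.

Before comparing rates, we will define each deletion by placing its construction primers' homology arms on the currently annotated parent genome. JW5849 also lacks the start of *yqhD*, so it would read low whether or not YqhC mattered. Its rates will therefore be labeled as those of a double mutant and excluded from the estimate. We will delete an internal portion of *yqhC*, preserving *yqhD* and its control region, and sequence both junctions. Dependence will be estimated from this replacement strain, assayed together with the parent and Δ*yqhD*.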